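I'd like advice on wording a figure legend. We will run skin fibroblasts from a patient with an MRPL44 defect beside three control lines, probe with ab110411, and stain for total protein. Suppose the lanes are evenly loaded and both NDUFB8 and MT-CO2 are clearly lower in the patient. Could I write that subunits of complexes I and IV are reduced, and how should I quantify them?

Yes, that wording would be right. Choose an exposure within the linear range, subtract local background, and divide each band by its lane's total protein signal. Express the patient values relative to the control mean, and show the spread across independent lysates beside the blot.

The cocktail causes trouble when a normal MT-CO2 band is taken to mean that complex IV is spared. In fibroblasts with partial MRPL42 loss, for instance, the band holds up despite a deficient complex, and it takes further measurements such as COX4 and enzyme activity to uncover the deficit.

In the result you describe, MT-CO2 is already clearly down. It can fall in MRPL44-deficient fibroblasts, and with even loading that fall is informative. The cocktail would have revealed the reduction in both complexes, and your sentence claims only what it measures, namely subunit amounts. You need no extra marker to support it. Go ahead with "The complex I subunit NDUFB8 and the complex IV subunit MT-CO2 are reduced in patient fibroblasts."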